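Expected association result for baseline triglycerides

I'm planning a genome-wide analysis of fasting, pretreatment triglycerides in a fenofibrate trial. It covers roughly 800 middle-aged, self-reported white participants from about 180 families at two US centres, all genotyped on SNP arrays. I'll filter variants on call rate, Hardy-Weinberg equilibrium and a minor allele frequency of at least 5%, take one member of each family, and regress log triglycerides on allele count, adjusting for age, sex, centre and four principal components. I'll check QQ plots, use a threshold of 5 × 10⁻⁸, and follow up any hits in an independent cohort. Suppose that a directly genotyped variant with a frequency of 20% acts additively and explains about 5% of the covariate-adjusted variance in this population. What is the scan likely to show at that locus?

Imagine that the scan finishes with clean genotypes and a well-behaved QQ plot, yet misses this locus. Those checks guard against false signals, and replication only examines hits. None would expose the information lost when choosing one person per family reduces your sample from 800 to about 180.

That loss is large enough to decide the result. With 5% of variance explained, the noncentrality is roughly 180 × 0.05/0.95, or 9.5, giving an expected z near 3.1. Your threshold requires about 5.45, so power is only around 1%. The variant would need to explain roughly 14% of the variance for even odds of detection. Direct genotyping avoids tagging losses, and the 20% frequency is already accounted for in the variance explained.

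You will most likely see a P value around 0.002, give or take an order of magnitude or two, buried among many chance associations and never sent for replication. Analyse all 800 participants using a linear mixed model with a kinship matrix instead. Eight hundred unrelated people would give a z near 6.5 and about 85% power. Relatedness will reduce that somewhat, but you would probably have better than even odds of detecting the locus.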